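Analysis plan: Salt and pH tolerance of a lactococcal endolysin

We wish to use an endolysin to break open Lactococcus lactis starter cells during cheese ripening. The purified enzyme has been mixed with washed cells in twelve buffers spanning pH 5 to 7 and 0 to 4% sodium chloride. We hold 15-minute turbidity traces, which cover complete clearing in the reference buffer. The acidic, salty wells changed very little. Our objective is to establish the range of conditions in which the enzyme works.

Observation period. All conditions will be rerun for at least three hours, and longer wherever curves have not leveled off. An unfavorable buffer can lengthen the delay before lysis, so a suspension that looks unchanged at 15 minutes may still clear rapidly much later. Early slopes could therefore exclude usable conditions. The three-hour figure has limited support and is untested for this enzyme, so we will shorten runs only after seeing the slowest condition finish.

Measurements. Wells will receive equal enzyme concentrations and start near an optical density (OD) of 0.6. They will be read every minute, with faster early readings if needed to resolve the reference curve, and shaken briefly every five minutes. Each buffer will have its own enzyme-free control throughout. If the enzyme is cysteine-dependent, parallel wells will contain 10 mM dithiothreitol, although improvement there will not be taken as proof of oxidation.

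Primary outcomes. After correction for decay in the matching control, each trace will be fitted to OD(t) = A2 + (A1 − A2) / [1 + exp((t − t0)/τ)], with upper plateau A1, lower plateau A2, midpoint t0 and width parameter τ. We will map the lag, t0 − 2τ, and the maximal rate, (A1 − A2)/(4τ), separately across salt and pH, alongside the reference values. This distinguishes buffers that postpone lysis from those that slow it once it is under way.

Exceptions. An immediate decline will be assigned an unresolved lag and a directly measured steepest slope. Unfinished curves will be rerun for longer before any fit is accepted. Flat traces will be recorded as showing no lysis within the stated time and dose.

Verification. Differences in final OD will be checked against raw traces, because the correction itself can produce them. Viable counts at about one and three hours, each compared with a time-matched control, will separate delayed killing from lost activity. Both times are required, since a late count alone conceals slow action.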